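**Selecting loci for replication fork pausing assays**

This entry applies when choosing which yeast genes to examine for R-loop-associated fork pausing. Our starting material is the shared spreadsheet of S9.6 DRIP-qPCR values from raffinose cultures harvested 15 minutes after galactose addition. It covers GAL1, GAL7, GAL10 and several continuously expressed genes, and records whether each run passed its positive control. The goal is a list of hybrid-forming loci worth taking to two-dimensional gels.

Retest newly induced genes by RNase H1 crosslinking and immunoprecipitation (R-ChIP) before excluding them.

1. Mark their DRIP negatives as unresolved, even in passing runs. Induced hybrids may decay during extraction while control hybrids persist.
2. Express FLAG-tagged RNase H1, which binds hybrids inside cells.
3. Induce, then fix with 1% formaldehyde for 10 minutes **before pelleting**, to preserve that binding.
4. Lyse, shear, immunoprecipitate FLAG and run qPCR. Require enrichment over uninduced, induced empty-vector and intergenic controls to exclude background.
5. Check that any pausing weakens with RNase H1 overexpression, because occupancy is indirect and the advantage at these genes is unproven.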